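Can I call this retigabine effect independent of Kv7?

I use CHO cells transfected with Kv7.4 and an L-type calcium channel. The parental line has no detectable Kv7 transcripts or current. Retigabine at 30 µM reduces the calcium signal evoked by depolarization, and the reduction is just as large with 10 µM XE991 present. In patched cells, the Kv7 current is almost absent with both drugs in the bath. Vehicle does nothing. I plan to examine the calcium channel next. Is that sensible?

Best answer: Yes, go ahead.

Your reasoning would be unsafe in cells rich in Kv7.5. Channels containing that subunit keep around half their current in 10 µM XE991, and retigabine can boost what survives beyond the starting level. An effect that looks independent of Kv7 can then run entirely through it. This is why it pays to check how well the blocker inhibits the subunit you actually have.

Your only Kv7 subunit is Kv7.4, which is strongly inhibited at that dose and barely rescued. Reports on these drugs are mixed, so the thing to check is your own current with both present, at the voltages your assay reaches. Your recordings show almost none, leaving no plausible way for it to produce an undiminished response.

Record calcium current under voltage clamp before retigabine, during application and after washout. Include time-matched vehicle recordings, because L-type currents run down. For now, describe the effect as apparently independent of Kv7, with the calcium channel as a candidate target.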